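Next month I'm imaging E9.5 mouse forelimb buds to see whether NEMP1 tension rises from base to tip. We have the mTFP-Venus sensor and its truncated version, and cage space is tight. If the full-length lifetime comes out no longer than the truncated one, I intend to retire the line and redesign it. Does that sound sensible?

That rule would discard a responsive sensor. Although truncated controls usually read shorter, this sensor reads below its control in limb bud and shortens further on relaxation.

Compare their means under identical conditions, confirming matching localisation and a steady control from base to tip. Add donor-only embryos for zero FRET. Most importantly, roller-culture both lines with vehicle or 5 µM Y-27632 for 1 h, expecting only the sensor to shorten. On that result, keep the line and report tip-versus-base differences within it as relative tension.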